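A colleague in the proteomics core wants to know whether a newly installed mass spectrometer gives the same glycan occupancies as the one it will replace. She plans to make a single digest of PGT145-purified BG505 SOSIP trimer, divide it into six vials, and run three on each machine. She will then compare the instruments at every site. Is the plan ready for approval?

Purification would matter if she were describing all the trimer the cells secrete, since PGT145 capture gives higher occupancy at a few sites than tag capture with size exclusion does. Here, however, all six vials come from one digest, and the question is whether two machines agree. Any effect of the antibody column is identical in every vial and cannot create a difference between instruments. A second purification route would add nothing to that comparison. The plan is approved as written, with the sample recorded as PGT145-purified.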